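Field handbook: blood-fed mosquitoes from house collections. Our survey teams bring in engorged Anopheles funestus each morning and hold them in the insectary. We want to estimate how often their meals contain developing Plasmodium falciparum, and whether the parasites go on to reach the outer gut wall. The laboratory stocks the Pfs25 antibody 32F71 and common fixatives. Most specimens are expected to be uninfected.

Most people would first preserve everything in paraformaldehyde, but this apparently hides ookinetes from 32F71.

1. Test your fixation against unfixed portions of known infected material. Evidence is limited, and negative controls cannot reveal lost signal.
2. For bloodmeal stages, air-dry smears and fix for two minutes in ice-cold acetone, which preserves binding.
3. For early oocysts, stain whole guts unfixed about 56–62 hours after feeding, because fixed ones may not label.
4. For invading ookinetes, use Giemsa-stained serial sections or an independently validated stain, because smears lose position.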